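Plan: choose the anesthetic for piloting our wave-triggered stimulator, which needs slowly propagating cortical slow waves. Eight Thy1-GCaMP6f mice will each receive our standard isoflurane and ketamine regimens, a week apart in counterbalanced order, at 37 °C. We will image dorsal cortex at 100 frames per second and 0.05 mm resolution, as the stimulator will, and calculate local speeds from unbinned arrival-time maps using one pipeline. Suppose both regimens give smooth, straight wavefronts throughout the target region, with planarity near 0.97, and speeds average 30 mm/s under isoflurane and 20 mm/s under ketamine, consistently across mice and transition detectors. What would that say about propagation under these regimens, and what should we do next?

A cortical transition first has to become fluorescence, and GCaMP6f adds a lag. A uniform lag cancels when arrival times are subtracted. Differences in rise shape between regimens could distort threshold crossings, but agreement across transition detectors makes that a poor explanation. Hemodynamic absorption also varies with anesthetic, yet it is too slow to be a convincing source of these sharp, orderly onsets.

The camera then samples every 10 ms, during which the fronts advance 0.3 or 0.2 mm, or six or four pixels. Neighboring pixels therefore differ by only 1.7 or 2.5 ms, so the unbinned gradients deserve scrutiny. Timing noise inflates gradient magnitudes and lowers the calculated speed, which could make a noisier regimen look slower even through an identical pipeline.

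That artifact would leave a signature, however. Noise large enough to turn 30 mm/s into 20 would scatter local directions and roughen the fronts, while rounding to whole frames would produce terraced maps. Here the fronts are smooth, and planarity is near 0.97 under both regimens. Read as alignment of local directions, that allows roughly 14 degrees of scatter and a speed bias of a few percent, similar in both arms. Straight fronts throughout the target also exclude collisions or curved sources as explanations for the averages.

The final comparison is within mice, counterbalanced and temperature controlled, with a week for washout. Anesthetic depth remains part of each regimen, so the result describes these protocols at their usual doses, which is exactly the choice being made. The stimulator will use the same imaging, and will gain about 17 ms per millimeter of travel with the slower waves.

I would conclude with good confidence that both regimens support coherent traveling waves, and that propagation in the target region is about one third slower under your ketamine regimen than under your isoflurane regimen. Adopt the ketamine regimen and proceed to the stimulator pilot with the imaging and analysis as planned.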